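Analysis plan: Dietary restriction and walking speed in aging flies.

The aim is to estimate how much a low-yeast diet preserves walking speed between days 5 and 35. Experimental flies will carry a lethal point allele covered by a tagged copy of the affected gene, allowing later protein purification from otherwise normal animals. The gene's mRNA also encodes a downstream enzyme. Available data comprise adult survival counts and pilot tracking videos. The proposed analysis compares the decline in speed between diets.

First establish the study stock with a transgene carrying both coding sequences intact and naturally arranged, under a promoter known to rescue. The allele may also deplete the enzyme made from its message. Flies given only the tagged gene could survive yet start out slow, leaving less decline to detect and distorting the diet effect.

Because evidence for such depletion rests on one allele and does not cover aging, we will verify the stock directly. Replicate westerns will compare controls, mutants and both rescues before the lethal stage. Enzyme abundance will be the enzyme-to-loading ratio divided by that ratio in controls. The single-gene stock will be eligible only if the allele spares the enzyme.

We will score every emerging adult before exclusions, check for phenotypes of enzyme loss, and compare walking with background-matched wild type at both ages. Dosage will be assessed in wild type with zero, one and two copies, controlling for insertion site.

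We will then model speed on age, diet and their interaction, with vial as a random effect. The interaction estimates the dietary benefit.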